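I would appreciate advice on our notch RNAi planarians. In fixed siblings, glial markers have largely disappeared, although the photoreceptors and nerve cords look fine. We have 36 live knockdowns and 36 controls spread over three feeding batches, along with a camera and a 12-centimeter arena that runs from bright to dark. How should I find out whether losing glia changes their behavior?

Build the experiment around testing the same worms before and after 20 minutes of continuous shaking and light. At rest, depleted animals may trail controls only slightly. After a sustained load, they can be delayed or miss the dark side altogether while controls carry on normally. A few seconds of vibration cannot be assumed to do this.

1. Try the challenge on spare controls, and soften it if their phototaxis worsens.
2. Block outside light, release the experimental worms at the arena's center, and record both groups for five minutes.
3. Move them into matching dishes with equal volumes of planarian water. Run an orbital shaker at 50 to 100 rpm for 20 minutes, with an LED lamp shining directly from 25 to 30 centimeters. Check that the temperature stays steady.
4. Record another five minutes right away, skipping dark acclimation. Nobody knows the recovery time, so stagger dishes to give each the same short delay.
5. Run some worms twice without stimulation to reveal any effect of repetition.
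6. Score position each minute, from 0 at the bright end to 12 at the dark end. Include worms that never get there.
7. Test each group's mean against 6, the chance position, using Bonferroni-corrected one-sample t-tests and excluding time zero. Compare the groups directly too.
8. Estimate (knockdown after − knockdown before) − (control after − control before), accounting for repeated measurements and feeding batch. This is your main result, and a negative value means that stimulation uncovered a deficit.
9. Use speed and heading to distinguish sluggishness from disorientation, then stain the tested animals to confirm depletion. Partial loss may give a weaker effect.

The supporting evidence is still thin. Glia may clear transmitters and waste during prolonged activity, but that explanation is untested, as are the shortest effective exposure and the separate roles of light and shaking. Notch is also expressed elsewhere, so a deficit would not prove that glia are responsible.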